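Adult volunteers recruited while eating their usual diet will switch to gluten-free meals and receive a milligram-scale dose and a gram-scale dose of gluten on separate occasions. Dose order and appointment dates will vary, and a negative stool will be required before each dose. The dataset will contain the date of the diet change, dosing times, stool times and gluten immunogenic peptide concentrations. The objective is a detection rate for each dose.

Undigested gluten fragments leave the body unevenly, so one large intake can produce positive stools, several negative days, and then further positives a week or more after it was eaten. These late concentrations resemble those from a fresh small dose. Neither a negative pre-dose stool nor the concentration can therefore identify the source.

Attribution will rest on timing. Each positive will be dated from every earlier exposure, including the last day of the usual diet. Gram doses and the usual diet will have a window of 0.5 to at least 8 days, and doses near 50 mg a window of 0.5–3 days. A positive will be assigned only if it lies in a single window. A dose whose only positives lie in overlapping windows will be scored "indeterminate, possible carryover", even if negatives intervened.

Each rate will be calculated twice, with indeterminate cases as detected and as undetected. If windows overlap for everyone, we will state that the later dose cannot be isolated. Because the end of the long window is poorly known, we will repeat the analysis with it extended to 14 days.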